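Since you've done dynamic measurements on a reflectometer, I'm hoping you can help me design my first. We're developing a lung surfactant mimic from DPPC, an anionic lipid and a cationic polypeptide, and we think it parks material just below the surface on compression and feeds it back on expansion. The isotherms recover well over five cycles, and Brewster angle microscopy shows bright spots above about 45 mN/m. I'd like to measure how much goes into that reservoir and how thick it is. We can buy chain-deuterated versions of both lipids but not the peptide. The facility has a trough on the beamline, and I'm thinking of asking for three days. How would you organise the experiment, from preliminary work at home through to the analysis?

I'd measure the amount during cycling at low Q, then the thickness over the full Q range with the barriers stopped. Three days is reasonable for one composition.

At home, fix the buffer, temperature and spreading recipe, and check that deuterated lipids and D2O give similar isotherms, since chain deuteration lowers DPPC's transition by a few degrees. Confirm that the film holds above 45 mN/m for an hour and that the facility's trough can reach your compression ratio. Ellipsometry helps identify the best pressures. Run it on each isotopic composition, because labelling can change reservoir coverage in polyelectrolyte/surfactant films, though whether it does with lipids is uncertain. Simulate each contrast from zero coverage upwards before applying, because sparse spots may cover too little area to detect.

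I'd divide the beamtime like this:

- On day one, measure bare subphases and a peptide-free control, then start cycling on air-matched water (8.1% D2O by volume). Aim for one or two minutes per point at about 0.01 to 0.03 Å⁻¹.
- On day two, complete the cycles with only DPPC deuterated, only the anionic lipid deuterated, and neither deuterated. These give all three surface excesses if labelling leaves the film unchanged, though the peptide's will be least precise.
- On day three, record full curves at about 35 mN/m, above 45 mN/m and after re-expansion. Use both lipids deuterated on D2O and air-matched water, plus ordinary lipids on D2O, allowing roughly an hour each.

Low Q counts the monolayer and attached reservoir together, so subtract the monolayer amount from the structural fits. Also plot surface excess times trough area, which stays constant if nothing is lost. Co-refine the full curves with chain and headgroup layers, adding a hydrated reservoir only if needed, and allow for exchange of the peptide's labile hydrogens. Thickness and coverage will be correlated unless you see a fringe. With the monolayer and thicknesses shared, also try letting the reservoir's lipid and peptide fractions vary by contrast, including zero, and keep them separate only if the fit clearly improves. Deuterated lipid is nearly invisible in D2O, so a zero there means only that no reservoir was resolved.

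If the film relaxes too quickly, build up counts over repeated compressions. If time runs short, drop the re-expanded curves first. Ask for a low-leakage trough, such as a ribbon barrier design, because leaks at high pressure mimic lost material.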